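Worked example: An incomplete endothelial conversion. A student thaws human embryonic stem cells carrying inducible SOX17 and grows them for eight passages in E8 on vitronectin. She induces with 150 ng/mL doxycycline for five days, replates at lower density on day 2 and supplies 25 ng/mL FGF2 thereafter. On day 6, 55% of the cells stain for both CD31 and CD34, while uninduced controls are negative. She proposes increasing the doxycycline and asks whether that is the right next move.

Raise doxycycline to at least 500 ng/mL, as she proposes, and keep the five-day exposure. Lower doses reduce conversion, so her present dose is the natural suspect. Similar purity can arise when cells are expanded in an albumin-containing medium such as mTeSR1, and then several passages in E8 should be tried before doses are increased. Her cells have already spent eight passages in E8, so that explanation does not apply. She should leave maintenance, replating and FGF2 unchanged, repeat the induction and measure CD31/CD34 again on day 6.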